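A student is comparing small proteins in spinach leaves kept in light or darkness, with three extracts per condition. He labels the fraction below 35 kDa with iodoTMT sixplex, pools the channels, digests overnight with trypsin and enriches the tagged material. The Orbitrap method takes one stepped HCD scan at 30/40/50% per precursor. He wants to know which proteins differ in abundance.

First establish what actually enters the mass spectrometer, because that decides how to fragment it.

**1. What are the precursors here, and why does it matter?**

They are tryptic peptides. Undigested iodoTMT proteoforms give up reporters reluctantly at sequencing energies, so stepped HCD may fully quantify only about a quarter of those identified with cysteine. Peptides yield reporters and sequence ions within the same stepped energy range.

**2. Should he pair a 25% CID scan with an 80% HCD scan?**

No, he should keep his single scan. That pairing roughly doubles the quantified yield for intact proteoforms, but trypsin has removed the reason for it. An extra scan would slow the cycle and leave fewer peptides sampled.

**3. How does he get his answer?**

He searches with iodoTMT on cysteine, filters to a 1% false discovery rate, and corrects the reporters for isotopic impurities. After removing weak or heavily co-isolated spectra, he normalizes the channels, summarizes peptides by protein, and compares light with darkness while adjusting for multiple testing.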